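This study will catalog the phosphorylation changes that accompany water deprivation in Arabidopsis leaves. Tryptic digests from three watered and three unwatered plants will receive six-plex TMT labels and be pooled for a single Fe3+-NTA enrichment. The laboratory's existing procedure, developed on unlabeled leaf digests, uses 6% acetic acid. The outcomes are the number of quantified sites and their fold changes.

The pool should be loaded in aqueous 0.5% acetic acid at approximately pH 3, on tips equilibrated likewise. The existing buffer risks discarding TMT-bearing phosphopeptides in the flow-through, reducing coverage while leaving fold changes looking normal. Because this recommendation derives from human cell digests, we will first test both buffers on labeled leaf material. Equal amounts of TMT-labeled phosphopeptide standards will be added before enrichment to one aliquot and after enrichment to another. Their before-to-after signal ratio will be reported as recovery and used to confirm the buffer choice.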